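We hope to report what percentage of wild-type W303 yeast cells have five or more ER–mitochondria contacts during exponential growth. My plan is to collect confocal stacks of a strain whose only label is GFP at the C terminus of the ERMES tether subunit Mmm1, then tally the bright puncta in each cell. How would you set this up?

A punctum appears wherever enough tagged protein gathers, whether or not a mitochondrion is there. With Mmm1 tagged at its C terminus, about a quarter of W303 cells contain puncta away from mitochondria and without detectable ERMES partners. Why they form is an open question, but counting them would push some cells over your threshold of five. Mmm1 puncta therefore need checking against mitochondria before they qualify as contacts. For this new experiment, tag the subunit Mdm12 or Mdm34 C-terminally at its native locus, add a mitochondrial marker, and count in that strain.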